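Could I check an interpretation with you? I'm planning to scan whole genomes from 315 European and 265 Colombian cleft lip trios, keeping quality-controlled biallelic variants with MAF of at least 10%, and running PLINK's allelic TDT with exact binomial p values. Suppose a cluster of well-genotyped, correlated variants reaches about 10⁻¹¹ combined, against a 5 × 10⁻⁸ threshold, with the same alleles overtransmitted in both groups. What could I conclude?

I'll begin with what the test responds to, which is an imbalance in the alleles that heterozygous parents pass to affected children. With no association, I'd expect 50% transmission whatever the ancestry, so Colombian admixture can't create the peak. At an illustrative allele frequency of 30%, your 580 trios give roughly 490 informative transmissions, and 10⁻¹¹ means a split of about 320 to 170.

Could miscalled genotypes produce that? Missed heterozygotes can mimic overtransmission of the common allele, but I'd need around 75 transmissions flipped in one direction. That is implausible across a cluster of common, well-genotyped variants, and a mapping artefact that large should disturb depth, allele balance or Mendelian consistency.

I also wonder whether the result depends on counting alleles, rather than comparing each child's genotype with the other three the parents could have produced. But the allelic TDT is the score test for that very comparison under a multiplicative model, so both use the same information. A dominant or recessive model might fit differently, but wouldn't invalidate this test, and the small differences between per-allele tests won't consume a margin of more than three orders of magnitude.

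Finally, an allele favoured in gametes or early embryos would be overtransmitted to all children, affected or not. Affected trios alone can't exclude that, but roughly 65% transmission of a common human allele regardless of phenotype would be extraordinary. A cleft risk effect is much likelier.

I'd conclude that you have a genome-wide significant locus, linked to and associated with cleft lip, robust to population stratification and consistent in direction across both groups. The cluster probably represents one signal tagging a shared risk haplotype. It doesn't yet identify the causal variant or gene, or show that each group reaches significance alone.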